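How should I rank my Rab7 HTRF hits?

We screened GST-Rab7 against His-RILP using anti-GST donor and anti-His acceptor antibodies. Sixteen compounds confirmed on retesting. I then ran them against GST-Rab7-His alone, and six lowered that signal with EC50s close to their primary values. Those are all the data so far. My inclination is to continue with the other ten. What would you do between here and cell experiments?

Keep all sixteen for now. Your control contains Rab7, so it can respond to real Rab7 binders. Matching EC50s do not establish interference, because one binding event could drive both curves.

Having both tags on one chain does not rule this out. GST dimerises, so some energy transfer may occur between molecules, and a ligand could change their association. That explanation is plausible, though unproven.

1. Add His-tagged GST as a tag-only control. This is the deciding experiment. Titrate GST-Rab7-His to match the primary signal, then use His-GST at the same concentration so that dimerisation is comparable. Keep the antibodies and buffer identical.

2. Collect dose responses in all three assays. Calculate R = 10,000 × emission at 665 nm / emission at 620 nm. Percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Examine the 620 nm channel separately for optical interference.

3. Read the controls together. Reject compounds that inhibit His-GST at concentrations comparable to the primary assay. Treat those that inhibit GST-Rab7-His but spare His-GST as candidate Rab7 binders. Retain those flat in both controls, with their binding site unassigned.

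4. Measure binding to Rab7 without GST by thermophoresis or SPR. Include the compounds that were flat in both controls for comparison.

5. Check disruption of the native Rab7–RILP complex by co-immunoprecipitation, normalising to recovered bait. Then test Rab7 activity in cells.

The evidence behind this pattern is thin, and its predictive value is unknown. A compound that aggregates or denatures Rab7 could look the same, so watch solubility and let steps 4 and 5 decide. Do not report a control EC50 as a dissociation constant, since binding may be roughly tenfold weaker. Even a confirmed binder may fail in cells.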